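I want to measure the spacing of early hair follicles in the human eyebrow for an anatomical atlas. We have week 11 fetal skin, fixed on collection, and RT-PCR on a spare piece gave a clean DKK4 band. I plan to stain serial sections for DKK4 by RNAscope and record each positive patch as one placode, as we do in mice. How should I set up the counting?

Placodes in uncultured human fetal skin show essentially no DKK4 staining, so your count would miss them. RT-PCR amplifies transcripts too scarce to see in sections. Count EDAR-positive patches instead.

The evidence is limited, so include DKK4 on a few slides. Validate that probe on fresh human skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside a vehicle control, which should stain weakly. If stimulated skin stains clearly and native placodes stay blank, report DKK4 as below detection. If both are blank, troubleshoot the probe and stimulation.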